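Chemical footprinting maps DNA folding by cutting strands at guanine and adenine. For unknown reasons, the same treatments also cut at aminoallyl-dU, a thymine substitute. Anyone counting bands by the usual rules then assigns them to the wrong positions.

Acid deprotection has an equally narrow purpose, the removal of a masking group. Yet on a very electron-rich brominated ring, hydrochloric acid can also remove bromine or replace it with chlorine, probably by reversing the bromination. The chemistries differ, but each procedure generates more species than its user has listed.

**Worked case**

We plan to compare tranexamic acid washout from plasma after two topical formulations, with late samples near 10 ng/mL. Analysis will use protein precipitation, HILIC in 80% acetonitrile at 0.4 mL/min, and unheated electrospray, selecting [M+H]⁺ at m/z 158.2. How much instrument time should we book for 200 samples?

The booking assumes that ionization gives only the listed species. Wherever a step has other outcomes, the expected form is diminished and the rest is overlooked or misread. Here acetonitrile, like the chloride, ends up in the product, and the ion list is as incomplete as the band list. Late samples could appear drug-free, shortening the apparent washout.

Fast flow and high nebulizing gas put nearly all this drug's signal into [M+ACN+H]⁺, even while total signal increases. Incomplete desolvation probably contributes, although maximum drying leaves the adduct dominant. Whereas the chemist avoids the side product, the analyst can use it, for a roughly sixfold lower quantification limit.

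Confirm the adduct by on-column scans. Start with 75% acetonitrile containing 10 mM ammonium bicarbonate at 0.1 mL/min, and nebulizing gas at 1.5 L/min. Quantify 199.3 → 95.1 against the labeled standard's adduct, verify accuracy and precision at 10 ng/mL, and book according to this slower method's run time.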